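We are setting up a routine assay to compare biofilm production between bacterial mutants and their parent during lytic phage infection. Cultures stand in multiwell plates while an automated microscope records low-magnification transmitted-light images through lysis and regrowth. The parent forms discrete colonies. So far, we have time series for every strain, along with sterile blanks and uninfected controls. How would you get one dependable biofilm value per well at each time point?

Your images darken wherever cells accumulate, whatever holds them together. Once phage has lysed much of a culture, matrix-deficient survivors can pack into large masses absent from the parent. A generous threshold credits these as biofilm and shrinks the mutant's apparent defect, and your present controls may never reveal the error.

1. Above all, include a matrix-synthesis knockout, with and without phage, for the entire run. Its infected wells define your false positives. Evidence across species is lacking, so they also tell you whether filtering is necessary.
2. Build masks using inversion, local normalization, Gaussian smoothing, a constant threshold, and a median filter.
3. Find a size cap that removes the knockout's masses but spares mature parental colonies, and use it everywhere. If none exists, switch to matrix labeling.
4. Integrate inverted intensity over what remains, and list rejected masses separately.
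5. On reserved wells, require a near-zero knockout score, retention of small and merged colonies, and consistent conclusions at nearby caps.
6. Corroborate the strain order with a matrix stain or reporter.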